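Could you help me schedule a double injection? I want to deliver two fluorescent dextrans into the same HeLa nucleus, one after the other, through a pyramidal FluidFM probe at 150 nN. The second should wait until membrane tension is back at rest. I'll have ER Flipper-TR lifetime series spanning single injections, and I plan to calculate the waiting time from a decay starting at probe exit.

Lifetime rises further after a pyramid exits such an injection, so that decay would give a misleading wait. In each cell and region, compare the first image after exit with the last in contact. Don't fit an increase beyond the hold's noise and drift as relaxation.

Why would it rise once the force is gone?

The cause is unsettled. Withdrawal may stress the cell again. Delayed lipid repacking fits less well, since contact-site lifetime stays flat through minutes of holding.

The rise's duration is unknown, so keep imaging and set your interval from the observed return to baseline.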